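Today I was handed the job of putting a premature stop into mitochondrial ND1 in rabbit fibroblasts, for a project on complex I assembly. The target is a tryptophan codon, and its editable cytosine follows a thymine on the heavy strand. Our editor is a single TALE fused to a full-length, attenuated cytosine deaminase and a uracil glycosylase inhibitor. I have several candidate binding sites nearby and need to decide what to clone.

Does the heavy-strand target dictate how I attach the enzyme? It would with a G1333-split pair, where placement of the halves influences which strand is edited. For a central cytosine, I would then put the C-terminal half on the TALE recognizing the opposite strand. But our deaminase is intact and rides on one TALE, so I have no halves to assign and no reciprocal to build. I will clone the candidate TALEs into our usual backbone, transfect, and choose by target editing and mtDNA-wide changes relative to untreated cells.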